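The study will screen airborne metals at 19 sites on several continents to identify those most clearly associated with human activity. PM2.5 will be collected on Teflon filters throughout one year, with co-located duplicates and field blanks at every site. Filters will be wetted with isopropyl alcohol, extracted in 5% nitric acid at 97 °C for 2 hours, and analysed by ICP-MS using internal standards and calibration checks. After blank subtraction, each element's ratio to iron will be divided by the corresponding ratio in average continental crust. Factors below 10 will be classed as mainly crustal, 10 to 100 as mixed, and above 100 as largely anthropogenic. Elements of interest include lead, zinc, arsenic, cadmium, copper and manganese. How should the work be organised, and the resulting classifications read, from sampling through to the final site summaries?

Your ICP-MS will see only what dissolves. Hot dilute nitric acid recovers most pollution-derived lead, zinc and cadmium but leaves some iron in silicates and resistant oxides, whereas the crustal reference is a total composition. Consider a filter carrying nothing but average crustal dust. With iron recovery at roughly half and complete trace metal recovery, it would show factors near 2. Iron recovery would have to fall to about 10% for that dust to appear mixed, and 1% for it to appear anthropogenic. A bias of roughly two- or threefold is more likely, partly offset because crustal trace metals also dissolve incompletely. That can move borderline cases, but won't explain factors in the hundreds or thousands.

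Iron from steelworks or brakes acts in the opposite direction and can hide enrichment, so a low manganese factor at an industrial site doesn't exclude emissions. Argon oxide and argon chloride can also mimic iron and arsenic, the latter particularly in salty coastal samples, but routine collision-cell operation controls both.

Go ahead with the design. Use matched samplers and schedules across seasons, record air volumes, and carry blanks through shipping and extraction. Mix sites within analytical batches, include a certified dust or urban particulate material to measure recovery, and use one crustal composition throughout. Set detection limits from the field blanks, and flag ratios where either element approaches them. For each site, report air concentrations, the factor calculated from annual mean concentrations, seasonal variation and duplicate agreement.

Read the classes as screening categories. Factors well above 100, most likely for cadmium, lead, arsenic and zinc, support a largely human origin unless there is an obvious volcanic or mineralised source nearby. Copper will often be mixed and manganese mainly crustal. Mark values within about threefold of a boundary as borderline, and avoid ranking sites on small differences. The strongly enriched metals should stand out reliably.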